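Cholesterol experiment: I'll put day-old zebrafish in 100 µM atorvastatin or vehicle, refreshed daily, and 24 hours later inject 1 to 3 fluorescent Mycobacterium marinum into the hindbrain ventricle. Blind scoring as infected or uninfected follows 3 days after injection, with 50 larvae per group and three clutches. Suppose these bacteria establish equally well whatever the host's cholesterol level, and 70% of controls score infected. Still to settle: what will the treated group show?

Expecting 70% in both groups assumes that the treated larvae are ordinary larvae with less cholesterol. Atorvastatin blocks mevalonate production, however, so it also removes the prenyl groups that developing vessels and muscle need. In zebrafish embryos, bath concentrations of roughly 1 µM can already cause brain haemorrhage, and low micromolar exposure can damage muscle. You plan about a hundred times that, starting while the cranial vessels are forming and refreshing it for four days. Even allowing for incomplete dissolution and variable uptake, that is a large excess, and the vehicle group shares none of the injury.

This matters particularly for your injection site. By the time you inject, many treated fish may have blood in or around the hindbrain ventricle, with macrophages responding to the damage. With only one to three bacteria, altered retention of the inoculum or an altered first encounter with phagocytes can flip a fish's score. Oedema and dying tissue also make a tiny fluorescent focus harder to call, reveal the treatment to the scorer, and lead to deaths that leave a selected group of survivors.

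Direct inhibition of the bacteria is also possible, but I would rank it lower. The bath contains about 56 µg/mL, exposure in the ventricle is probably much less, and statins are weak antibacterials.

The treated group will most likely show substantial toxicity, with haemorrhage, oedema, poor movement and many larvae dead or unscorable by the endpoint. You can't count on 70% among the survivors, and any departure could be mistaken for a cholesterol effect. First titrate the drug in uninfected and mock-injected fish over the full schedule, starting well below 1 µM and considering a later start, and confirm that a tolerated dose lowers cholesterol. Then verify the inoculum just after injection, report deaths separately, and test any difference by restoring cholesterol itself, since mevalonate would rescue prenylation too.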